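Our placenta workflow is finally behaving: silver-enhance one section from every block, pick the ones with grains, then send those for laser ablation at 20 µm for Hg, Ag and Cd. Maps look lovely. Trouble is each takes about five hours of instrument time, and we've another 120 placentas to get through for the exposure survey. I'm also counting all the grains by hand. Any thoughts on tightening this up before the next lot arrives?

The main thing to change is selection by grains. Autometallography develops only reactive inorganic deposits, so it misses methylmercury, can miss silver in other forms and won't reliably show cadmium. You're probably excluding exposed placentas and biasing the survey.

1. Measure all 120 by solution ICP-MS, pooling several villous samples from each, preferably frozen. Use those results as your exposure data.
2. Map about 15 to 20 spanning the concentration range, including grain-negative ones, and revisit some earlier rejects to see how much the stain misses in placenta.
3. Ablate only unstained adjacent sections, since developer adds silver and invalidates that map. Even then, maps give only candidates for the metal in the grains.
4. Use smaller, systematically sampled fields, or a 40 µm spot, which can cut time up to fourfold. Keep 20 µm for detail.
5. Automate counting in QuPath or Fiji, using grain area per tissue area. Validate against your hand counts, watch for formalin pigment, and include the same control in every staining run.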